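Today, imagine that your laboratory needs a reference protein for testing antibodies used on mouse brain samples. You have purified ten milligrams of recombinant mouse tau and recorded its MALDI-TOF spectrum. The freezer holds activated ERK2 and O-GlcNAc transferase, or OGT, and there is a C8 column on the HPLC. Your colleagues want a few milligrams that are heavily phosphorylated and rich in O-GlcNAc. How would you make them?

Put the sugar on and enrich for it before any kinase touches the protein. You might prefer the opposite order, since phosphorylated tau accepts nearly half again as much sugar. But OGT never finishes the job, and once tau carries even a handful of phosphates, C8 no longer detectably enriches the glycosylated molecules. The assortment of phosphoforms probably blurs the separation. ERK2, by contrast, works about equally well with the sugar present.

Don't assume that every tau variant behaves identically. Try both the separation and the kinase reaction on a little of your mouse protein first.

Then incubate about 0.8 mM tau with 10 µM OGT and 10 mM UDP-GlcNAc at pH 7.6 and 31°C for three days. Heat at 75°C for 15 minutes and spin. Run the supernatant on C8, using roughly 20–40% acetonitrile in 0.1% TFA over 25 minutes, and cut narrow fractions.

Measure each fraction's mass, subtract the starting mass, and divide by 203 Da. That is its average sugar count, and you should see it change across the peak. Pool from the richest fraction downward, according to how much protein you need.

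Save the poor fractions. Lyophilize them, desalt into ammonium bicarbonate to remove acid, and lyophilize again. Give them another round of OGT and C8, and combine the enriched pools. Plan on keeping about a third of your input, with around two sugars per molecule.

Only now do you phosphorylate. Incubate the desalted pool at 100 µM with activated ERK2 and Mg-ATP for five hours at 37°C. Heat, spin, desalt and lyophilize, keeping all the protein. Divide the new mass gain by 80 Da to count phosphates, and compare with an unglycosylated control.

Finally, tell your colleagues that this is a mixture, and that sugar can reduce phosphorylation nearby. A fully occupied site would require protein ligation.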